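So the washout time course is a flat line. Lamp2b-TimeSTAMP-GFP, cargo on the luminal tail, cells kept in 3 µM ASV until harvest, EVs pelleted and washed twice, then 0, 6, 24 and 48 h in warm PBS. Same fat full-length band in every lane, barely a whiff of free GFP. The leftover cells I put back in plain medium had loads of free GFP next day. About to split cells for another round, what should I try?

Leave ASV out from transfection through purification. Cleavage appears slow enough that some fusion is sorted before it cuts, giving free cargo inside EVs. Those made with ASV stay almost entirely uncleaved despite washing and warming, possibly from retained drug, though the cause is uncertain. Your cells don't prove that washout works, because their free GFP could come entirely from newly made protein.

1. When you split, make the main culture drug-free and keep one dish at 3 µM as an uncleaved reference. Harvest about 48 hours after transfection. Spare dishes can get 0.1, 0.3 and 1 µM, but adopt a low dose only if it beats no drug.

2. Use or freeze the EVs straight after purification. Treat the cleaved fraction as fixed at isolation, even without ASV.

3. Lamp2b may sort differently from anchors such as CD63, so check loading by blotting lysates and equal particle numbers beside an unanchored GFP control. Choose by free GFP per particle. Compare drug-free EVs once at 0 and 24 hours at 37 °C, in case your construct keeps cleaving.

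4. Confirm that the free GFP is luminal by protease protection with and without detergent. Folded GFP is hard to digest, so make sure the detergent control loses its band.

If you need more free GFP, I'd switch to a Synechocystis DnaB mini-intein, with C1A to block N-terminal cleavage and S155D to favor cargo release, or PhoCl if you need to control the timing.

If you want to know why this batch stalled, lyse leftover EVs in 0.1 to 0.5% Triton X-100, dilute as far as your blot allows (or capture on GFP beads and wash), and incubate overnight at 37 °C with and without 5 mM DTT. Include a control with ASV, and leave out protease inhibitors and EDTA, since NS3 needs structural zinc. Cleavage without DTT points to retained drug, while a need for DTT suggests oxidized protease, in which case try collecting for just 24 hours. You can also repeat the cell washout with about 50 µg/mL cycloheximide for six to eight hours. If the existing full-length band converts to free GFP, inhibition is reversible in cells. Neither test should delay the drug-free batch.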